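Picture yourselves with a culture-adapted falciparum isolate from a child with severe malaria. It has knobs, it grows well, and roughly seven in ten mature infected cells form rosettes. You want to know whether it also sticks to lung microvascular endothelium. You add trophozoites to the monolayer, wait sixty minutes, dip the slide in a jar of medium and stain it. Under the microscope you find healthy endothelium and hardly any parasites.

Those rosettes should catch your eye, because they probably keep infected cells from touching the monolayer. Purify the mature parasites and they just stick to one another. So get there earlier. Add unpurified rings, leave out heparin, and let them mature on the endothelium overnight, making contact before rosettes form. Their grip will be weak, so put away the jar. Rest the slide face down on supports in warm medium for half an hour while unbound cells sink. This hasn't worked in every laboratory, so compare both starting stages yourselves.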